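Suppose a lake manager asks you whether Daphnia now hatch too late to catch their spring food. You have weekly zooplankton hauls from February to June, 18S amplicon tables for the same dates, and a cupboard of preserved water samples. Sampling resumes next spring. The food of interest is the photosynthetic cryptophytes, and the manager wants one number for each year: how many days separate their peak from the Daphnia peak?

That lag depends on dating the algal peak correctly, so date it from cells with chloroplasts. You might expect that deleting the known heterotrophs, CRY1 and Goniomonas, leaves only algal reads. But cryptophytes without plastids can be abundant, and some apparently get assigned to photosynthetic genera. If they flourish before the bloom, you could start your clock weeks early.

Go to the cupboard. Settle the Lugol's samples, count and measure chloroplast-bearing cryptophytes, and calculate biovolume as concentration times mean cell volume, summed over taxa. Subtract the date of maximum biovolume from the date of maximum Daphnia abundance. There is your lag, to about the nearest week.

Next spring, also freeze fixed cells on filters. Label cryptophytes by CARD-FISH, an amplified fluorescent probe technique, and score each for chloroplast autofluorescence. The evidence for these hidden heterotrophs is narrow, and this will show whether your lake has them. For years with only reads, report the timing of plastidic and aplastidic cryptophytes combined, and leave the food lag undetermined.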